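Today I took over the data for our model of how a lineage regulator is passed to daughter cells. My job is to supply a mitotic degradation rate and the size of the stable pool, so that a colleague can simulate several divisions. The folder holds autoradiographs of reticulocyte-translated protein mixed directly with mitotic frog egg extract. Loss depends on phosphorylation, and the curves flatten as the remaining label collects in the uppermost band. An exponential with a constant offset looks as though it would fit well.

The offset would become the stable pool in every simulated division, so I need to know where it comes from. Reticulocyte lysate can phosphorylate a protein as it is made. If intermediate forms are destroyed and hyperphosphorylated ones are protected, that early start lets extra molecules escape. Even an excellent fit would then exaggerate the pool. This rests on one muscle factor, so I must measure the effect for ours.

While a new translation runs, I will equilibrate desalting spin columns (roughly 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5. Then comes the essential split. One share stays untreated, and another gets alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrated until the protein runs as its fastest band. I want the enzyme immobilized because anything soluble would carry into the extract. A third share gets plain beads, in case heating or adsorption matters.

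Each share goes through a column to lose any beads and unincorporated methionine. I will compare the inputs in adjacent lanes and confirm that the shifts are phosphorylation by applying lambda phosphatase to immunoprecipitated protein.

Next I will add 2 µL of each, with comparable radioactivity, to 18 µL of the same extract at 25°C, removing 2 µL samples from zero to about 60 minutes. Interphase and proteasome-inhibited reactions go alongside. I will hold lysate lot, lysate fraction, calcium and EGTA constant, and repeat across extracts.

My fraction remaining is the sum of all forms at each time divided by that sum at zero. If dephosphorylated protein reaches the top later and ends lower, I will fit those curves. If the preparations match, the existing data can stand.

To check protection itself, I will build up the top band in extract with 1 µM microcystin, then dilute tenfold into fresh extract with or without inhibitor. A reversibly protected form should persist with it, but shift down and disappear without it. Finally, I will tell my colleague that these are extract parameters, and that a protected pool in cells remains an assumption.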